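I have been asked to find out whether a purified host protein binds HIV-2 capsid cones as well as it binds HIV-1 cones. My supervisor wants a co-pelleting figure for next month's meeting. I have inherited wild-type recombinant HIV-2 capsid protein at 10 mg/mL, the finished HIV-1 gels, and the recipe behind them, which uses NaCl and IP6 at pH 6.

Before I can measure binding, I need particles. With the inherited recipe I would probably get none, and an empty pellet could pass for weak binding. Extra salt is unlikely to rescue it, since HIV-2 protein resists assembly even in 3 M NaCl with IP6. I need a different anion, and 1 M glutamate should act within minutes. Acetate is not dependable.

I must also leave pH 6 behind, or I will be comparing HIV-1 cones with mostly HIV-2 spheres. At pH 7.0 I should get cones and tubes.

1. For 200 µL, I will mix 80 µL of 2.5 M potassium glutamate, 10 µL of 1 M potassium HEPES and 4 µL of 50 mM IP6, each at pH 7.0, with 2 µL of water.
2. I will add 104 µL of capsid protein last, giving 200 µM.
3. I will incubate for an hour at 37 °C, longer if it is sluggish, following absorbance at 350 nm against buffer.
4. Before spinning, I will put 3.5 µL on a grid for 90 seconds, then wash and stain with 2% uranyl acetate. Aggregates pellet too, so I need to see ordered particles and classify at least 50 across several areas. If cones are scarce, I will concentrate my stock and approach 500 µM.
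5. I will spin at 16,000 × g for ten minutes at room temperature and wash with complete assembly buffer.
6. I will resuspend in that buffer, incubate with host protein, spin again, and run total, supernatant and pellet on a gel. A tube without capsid will reveal background pelleting.

Salt can affect binding, so I should repeat HIV-1 in matching buffer and recheck its shapes, which glutamate alters. The evidence for the anion effect is limited and labs have had mixed results, so I will carry one NaCl reaction along to check it myself.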